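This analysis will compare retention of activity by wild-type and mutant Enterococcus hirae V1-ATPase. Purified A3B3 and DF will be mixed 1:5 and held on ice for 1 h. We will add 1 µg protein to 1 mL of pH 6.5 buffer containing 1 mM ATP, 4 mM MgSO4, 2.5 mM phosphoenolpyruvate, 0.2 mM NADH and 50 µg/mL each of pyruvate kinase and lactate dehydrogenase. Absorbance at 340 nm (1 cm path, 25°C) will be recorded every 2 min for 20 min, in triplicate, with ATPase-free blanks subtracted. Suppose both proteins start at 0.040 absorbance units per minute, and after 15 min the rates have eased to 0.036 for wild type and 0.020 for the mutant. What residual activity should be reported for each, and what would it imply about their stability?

Taken directly, residual activity at 15 min is 0.036/0.040, or 90%, for wild type and 0.020/0.040, or 50%, for the mutant.

A coupled assay can also slow because NADH is running out, so the supply needs to cover the run. At 6.22 absorbance units per mM, 0.2 mM NADH provides about 1.24 units. Even at the full starting rate, 15 min would consume only 0.60 units, leaving about 0.10 mM, and 20 min would leave about 0.07 mM. Both are well above the Km of lactate dehydrogenase for NADH, roughly 0.01 mM, and the coupling enzymes are in large excess. Phosphoenolpyruvate falls by only about 5%, and ATP is regenerated. Moreover, the mutant consumes less NADH than wild type yet slows more, which is the opposite of what depletion would cause.

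The direct reading therefore holds. We will report 90% residual activity for wild type and 50% for the mutant, each relative to its own initial blank-corrected rate, with the standard deviation of the triplicates. The equal starting rates show that the mutant preparation is initially as active as wild type, but it loses about five times as much activity over 15 min. The mutant complex is thus less functionally stable during ATP turnover at 25°C and pH 6.5.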